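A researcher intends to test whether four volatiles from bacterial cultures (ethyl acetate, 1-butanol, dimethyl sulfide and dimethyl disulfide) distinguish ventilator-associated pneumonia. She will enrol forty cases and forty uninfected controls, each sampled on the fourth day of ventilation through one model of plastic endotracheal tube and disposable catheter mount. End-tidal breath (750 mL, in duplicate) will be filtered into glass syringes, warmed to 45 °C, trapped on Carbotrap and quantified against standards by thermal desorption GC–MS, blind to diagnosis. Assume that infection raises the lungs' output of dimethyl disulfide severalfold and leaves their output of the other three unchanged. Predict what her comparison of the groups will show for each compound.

The airway plastic deserves a thought, because tubing and its bonding solvents can release volatiles, plausibly including 1-butanol and ethyl acetate. To create a false marker, though, that release would have to differ between groups. Both have the same tube and mount and are sampled on the same day of ventilation, so it should add a similar background to each. Fever might raise emission slightly, but a degree or two is unlikely to stand out against variation between patients.

A shared background could still hide a real increase if it greatly exceeded the lungs' output. That matters only for dimethyl disulfide, which is not a typical major emission from these plastics.

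Losses during collection are the other consideration, particularly for very volatile dimethyl sulfide in humid breath. Warming limits condensation, and identical handling should lose a similar fraction in both groups, affecting absolute concentrations more than their ratio.

I would expect her to find dimethyl disulfide clearly higher in the pneumonia group, probably severalfold, with the ratio somewhat reduced by any background. Ethyl acetate, 1-butanol and dimethyl sulfide should show no systematic difference, even if readily detected. Only dimethyl disulfide should distinguish the groups, although individual values may overlap.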